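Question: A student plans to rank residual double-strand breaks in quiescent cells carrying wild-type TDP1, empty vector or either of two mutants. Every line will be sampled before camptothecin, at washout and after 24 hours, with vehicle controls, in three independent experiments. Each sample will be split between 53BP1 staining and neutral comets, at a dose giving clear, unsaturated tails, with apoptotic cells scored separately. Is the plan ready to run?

Model answer: One assay is being used to support another, which gives false assurance if a single failure could deceive both. Several views from an eye scan, for example, can show the same false gap because all depend on the light's polarization.

That trap requires a common vulnerable step. Pairing 53BP1 with γH2AX would supply one, as both depend on damage signalling, and they can fade together in a mutant whose breaks persist, inverting the ranking. Here, however, the second assay measures the migration of broken DNA from lysed cells, whether or not the breaks were ever marked, and it covers every line.

The plan can run as written. The student should rank by treated minus control tail moment at 24 hours, leave indistinguishable lines tied and report foci clearance alongside.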